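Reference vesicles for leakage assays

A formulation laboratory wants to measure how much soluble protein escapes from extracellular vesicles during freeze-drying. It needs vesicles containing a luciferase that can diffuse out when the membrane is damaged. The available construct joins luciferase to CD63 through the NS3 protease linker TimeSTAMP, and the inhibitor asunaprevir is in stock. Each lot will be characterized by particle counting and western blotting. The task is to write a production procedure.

Grow the producer cells without inhibitor. It seems sensible to hold the fusion together with asunaprevir and wash the drug away later, but vesicles made that way release almost no cargo from the anchor, even over several warm days. Luciferase would remain attached to damaged membranes, making a poor formulation look protective. Drug-free production can still load cargo, since cleavage appears slow enough for some sorting to happen first.

Collect medium about 48 hours after transfection and purify the vesicles. Blot equal particle numbers beside an unanchored luciferase control and an uncleaved reference made in 3 µM drug. Record free/(free + fusion), and accept lots on free luciferase per particle. Verify enclosure by protease protection with and without detergent.

Allow no maturation period. A weak lot must be remade, preferably with a Synechocystis DnaB mini-intein linker (C1A, S155D), which can supply more free cargo.

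These expectations come from Cre, and luciferase may differ. Check the first lot by blotting it before and after 24 hours at 37 °C.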